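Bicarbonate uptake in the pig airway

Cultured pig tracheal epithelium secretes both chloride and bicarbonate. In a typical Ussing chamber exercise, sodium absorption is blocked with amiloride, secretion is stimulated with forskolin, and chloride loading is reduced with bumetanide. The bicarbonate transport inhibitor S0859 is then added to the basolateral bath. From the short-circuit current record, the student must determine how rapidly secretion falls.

Before fitting, record the S0859 response in CFTR-blocked inserts. Human bronchial cultures show a small, brief rise that survives CFTR block and masks early inhibition. CaCCinh-A01 inhibits it, tentatively implicating calcium-activated chloride channels.

If your inserts show this rise, begin the exponential fit after it ends. Alternatively, pretreat apically with CaCCinh-A01, having verified that it abolishes the rise and preserves CFTR current. Subtract the baseline-corrected control only if it returns to baseline. In pig cultures, S0859 can lower current even without CFTR, so subtraction could erase real inhibition.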